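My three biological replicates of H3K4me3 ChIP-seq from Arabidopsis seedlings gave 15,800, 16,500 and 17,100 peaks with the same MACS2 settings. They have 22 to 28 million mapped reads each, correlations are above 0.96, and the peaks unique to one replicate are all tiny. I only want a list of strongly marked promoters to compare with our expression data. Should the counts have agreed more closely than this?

No, that is very good agreement. Your counts are all within about 4% of their mean, and weak peaks routinely cross the calling threshold in one library but not another as depth and background vary.

To make your list:

1. Keep peaks present in all three replicates, using bedtools intersect.
2. Assign them to genes using a strand-aware window from about 200 bp upstream to 1 kb downstream of the transcription start site. Arabidopsis H3K4me3 lies mostly just downstream, so an upstream-only promoter window misses much of it.
3. Rank genes by mean depth-normalised signal in that window, relative to input if you have it, and take a top fraction such as the highest quarter.

Flag peaks shared by closely spaced divergent genes, since these are easily misassigned. It is also worth plotting signal against expression for all genes, so your conclusion doesn't depend on the cutoff.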